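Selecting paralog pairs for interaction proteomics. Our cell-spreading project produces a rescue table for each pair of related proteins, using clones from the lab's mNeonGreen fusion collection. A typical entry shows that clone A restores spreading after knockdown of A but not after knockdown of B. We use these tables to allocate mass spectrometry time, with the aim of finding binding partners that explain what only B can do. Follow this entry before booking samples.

1. **Sort the cross-rescues into successes and failures.** A fusion that replaces its paralog has demonstrated substitution. Only failures need the retest below.

2. **Hold every failure, even if the clone rescues its own knockdown perfectly.** This is the step that matters most. A tag can reduce activity or partner access enough to prevent substitution while sparing the protein's usual role. You could spend months explaining a difference that the native proteins do not show.

3. **Build untagged, knockdown-resistant A and B.** Use a vector that makes its fluorescent marker as a separate protein, so you can find expressing cells without altering either paralog.

4. **Repeat the spreading assay in both knockdowns.** Include empty vector, untagged A, untagged B and the original fusion in one session. This keeps day-to-day variation from looking like a difference between constructs.

5. **Immunoblot with antibodies to the paralogs themselves.** An antibody to the tag will miss the untagged protein, and a fusion that is simply scarce could be mistaken for one that is impaired.

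6. **Compare each rescue with unrescued and control cells.** The first comparison shows whether spreading improved, and the second shows whether recovery was complete.

7. **Book according to the untagged result.** If A now rescues loss of B, record substitution at that expression level and remove the pair from this queue. Proceed if A fails despite adequate expression and self-rescue, while B succeeds, since that supports a B-specific function. If any control fails, fix it first.

8. **Record the direction and readout.** A replacing B in spreading does not establish that B replaces A, or that either substitutes in another process.

9. **Label pairs awaiting retest "fusion failed; native substitution untested."** Keep both results once you have them. Tagged and untagged proteins often agree, and there is little evidence on how frequently they differ, so our paired records are the best guide for this collection.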